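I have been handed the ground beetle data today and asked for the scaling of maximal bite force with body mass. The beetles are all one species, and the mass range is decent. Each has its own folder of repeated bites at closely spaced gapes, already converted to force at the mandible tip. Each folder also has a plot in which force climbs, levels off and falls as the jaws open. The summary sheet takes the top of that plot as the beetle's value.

Do I need to model opening angle first? I would if these were bites at whatever angle the plates happened to impose. Big and small beetles might peak at different angles, and I would have to find each size class's optimum before scaling their readings up.

But every plot here rises and falls, so each beetle's peak was captured directly. Even if the best angle drifts with mass, the summary values already allow for it. I will take logs of those values and the masses, fit the ordinary regression, and send back the exponent with its uncertainty.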